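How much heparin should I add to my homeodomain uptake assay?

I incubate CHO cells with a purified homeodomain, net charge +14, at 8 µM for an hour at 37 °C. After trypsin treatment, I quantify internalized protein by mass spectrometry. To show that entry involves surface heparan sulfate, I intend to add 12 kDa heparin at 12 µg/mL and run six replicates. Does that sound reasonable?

Spend those wells on several doses first, because your chosen dose could increase uptake severalfold. Excess protein can cluster on long heparin chains, and cells appear to endocytose the resulting particles readily. Trypsin cannot remove what is already inside.

Your heparin supplies 12/12 = 1 µM chains, giving R = 8 proteins per chain. Each chain carries about 55 negative charges and so holds roughly n = 55/14, or four proteins. A competition control should start at R ≤ n/3, or about 75 µg/mL upward.

Try 0, 3, 12, 24, 75 and 150 µg/mL, then settle your replicate numbers. You need the series because labs disagree, and even sparse heparin can inhibit some cationic peptides.

For any dose that enhances entry, check the unfiltered mixture by dynamic light scattering. Repeat it at 4 °C beside cold protein alone, and separately substitute a fragment of about 20 sugars at 37 °C. Particles, inhibition in the cold and no boost from the fragment together support aggregate endocytosis. Heparan sulfate could still be required, which heparinase treatment will test.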